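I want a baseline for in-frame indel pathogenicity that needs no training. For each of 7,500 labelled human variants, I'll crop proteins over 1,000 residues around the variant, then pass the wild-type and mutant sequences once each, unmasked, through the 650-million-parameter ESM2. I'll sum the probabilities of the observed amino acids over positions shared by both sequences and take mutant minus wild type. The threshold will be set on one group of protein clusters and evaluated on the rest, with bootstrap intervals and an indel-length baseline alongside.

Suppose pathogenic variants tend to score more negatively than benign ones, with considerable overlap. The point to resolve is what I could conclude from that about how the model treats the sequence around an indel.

Let's follow one shared residue through the calculation. It enters the model twice with the same identity, once in the wild-type context and once in the mutant context. We read its probability each time and subtract. The inserted or deleted residues are left out, so both sums have the same number of terms, and a deletion doesn't score negatively just for being shorter.

At the input, cropping could add a difference of its own if the two windows ended at different residues. That concerns only long proteins, and matching the flanks removes it. Even a small mismatch would have to track the labels to create our trend, which seems unlikely beyond an association with indel length.

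Inside the model, the residue is unmasked, so we might worry that ESM2 simply copies it and returns a probability near one. Seeing the residue does raise its probability and can compress differences. However, training included visible residues that had been randomly replaced, so the model has reason to judge them against their context. To erase our signal, copying would have to be nearly complete, and then both classes would score about zero. The separation we are supposing shows that context still gets through. Masking might change its size, but isn't needed to interpret its direction.

At the sum, we lose location, and gains can cancel losses. Longer indels may also disturb more positions, but our length baseline will show whether length alone does as well.

We can therefore conclude that pathogenic indels tend to lower the model's confidence in the retained sequence more than benign ones do. If that holds in the held-out clusters and beats length, we have a useful, imperfect baseline that needs no training. The per-position differences would tell us whether the response sits beside the indel or extends further.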